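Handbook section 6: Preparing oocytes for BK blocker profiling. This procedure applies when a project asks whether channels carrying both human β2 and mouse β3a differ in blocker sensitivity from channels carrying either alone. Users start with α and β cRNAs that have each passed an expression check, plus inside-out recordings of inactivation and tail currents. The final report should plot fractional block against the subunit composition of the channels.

1. Inject β3a at 4, 8, 12 and 24 times the β2 amount, with β2 roughly matching α. Equimolar injections yield essentially β2 currents, so you would mostly be profiling β2. Neither β3a's good expression alone nor its two- to threefold faster inactivation prevents this.
2. Make the cRNAs side by side and keep to one oocyte batch, because a single correction must cover everything.
3. Digest patches to completion with pulses of 0.05 mg/ml trypsin, and express steady current as a fraction f of its final value. This reports composition because β2 digests about sevenfold more slowly.
4. Fit single-β patches with f = [1 − exp(−t/τ)]^n to fix a = exp(−t/τ2) and b = exp(−t/τ3). An n near four supports full occupancy.
5. Write the β2 share as p = sQ2/(sQ2 + Q3), since the injected amounts Q understate it. Expect s around four or higher.
6. Fit one s across all mixes under random mixing, f = [1 − pa − (1 − p)b]^4, and then under segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4. Compare residuals, because intermediate tails cannot establish shared channels.
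7. Plot block against p, since injected fractions would distort the curve.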